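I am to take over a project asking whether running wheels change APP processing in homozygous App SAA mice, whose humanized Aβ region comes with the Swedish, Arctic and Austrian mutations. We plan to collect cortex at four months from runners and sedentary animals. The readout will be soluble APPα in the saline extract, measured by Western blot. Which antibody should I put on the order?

This line and age remind me of a choice that is easy to get wrong. For Aβ40 and Aβ42 in four-month-old homozygous brain, the MSD 4G8 kit is more sensitive than the 6E10 kit, even though the Arctic substitution sits where 4G8 binds. If those peptides were my readout, I would order that kit.

My target, though, is soluble APPα. It ends at residue 16 of the Aβ region, and 4G8 recognizes residues 17 to 24. The fragment simply has no site for it. The 6E10 epitope is near the start of the Aβ region, so it is present, humanized and untouched by the Arctic change. Soluble APPβ ends before that epitope and won't contribute. Whatever explains the ranking of the Aβ kits, it has no bearing on this blot.

I'll spin the homogenates at 100,000 g to remove membranes, since 6E10 also sees full-length APP. Then I'll load equal amounts of supernatant protein, with runners and sedentary mice on every gel. I'm ordering 6E10.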